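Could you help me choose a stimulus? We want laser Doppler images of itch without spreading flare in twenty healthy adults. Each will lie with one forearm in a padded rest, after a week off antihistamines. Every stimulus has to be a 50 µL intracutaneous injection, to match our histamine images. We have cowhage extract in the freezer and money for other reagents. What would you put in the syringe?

People usually worry that medication will hide a flare, but your week's washout takes care of that.

I would think harder about the syringe itself. You have fixed the route before choosing the agent, and agents earn their reputations by particular routes. A substance can seem selective simply because it never meets its other targets. Put it somewhere new and it may act on those too.

Cowhage is known for itch without flare, but that knowledge comes from its spicules, which lodge superficially. An injection probably reaches deeper endings of the mechano-insensitive C-fibres that drive the axon reflex. With your extract, images meant to be flare-negative would show broad vasodilation, and the contrast with histamine would be badly weakened.

Cowhage is nearly flare-free only on spicules. Expect roughly 14 cm² of flare from injected extract, against about 1 cm² from spicules, and more pain as well. Buy β-alanine and BAM8-22, both of which itch without widespread flare when injected. Prepare β-alanine at 8.9 mg/mL and BAM8-22 at 0.04 mg/mL in synthetic interstitial fluid, pH 7.4. BAM8-22 can release histamine and leave a small red spot, but that is no reason to reject it at this dose. Pilot both against vehicle and histamine, scanning at baseline, 1.5 and 3.5 minutes, and review any trial in which vasodilation spreads much beyond 1 cm².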